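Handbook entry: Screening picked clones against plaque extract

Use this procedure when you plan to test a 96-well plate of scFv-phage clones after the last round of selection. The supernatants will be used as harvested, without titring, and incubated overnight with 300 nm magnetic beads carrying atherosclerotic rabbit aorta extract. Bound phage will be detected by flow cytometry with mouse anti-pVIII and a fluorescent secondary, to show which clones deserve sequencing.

1. Include phage lacking scFv at 10^8, 10^9 and 10^10 pfu/mL, because clone yields vary.
2. After binding, add anti-pVIII at 1 µg/mL without spinning or washing. This keeps background low and steady across that range. Spinning first raises background at high titre, so a prolific nonbinder can look positive.
3. Allow one hour at room temperature for staining.
4. Now spin at 8,000 × g for 10 minutes and wash once in PBS to remove unbound material.
5. Add the secondary, read, and keep clones reaching twice the averaged control signal.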